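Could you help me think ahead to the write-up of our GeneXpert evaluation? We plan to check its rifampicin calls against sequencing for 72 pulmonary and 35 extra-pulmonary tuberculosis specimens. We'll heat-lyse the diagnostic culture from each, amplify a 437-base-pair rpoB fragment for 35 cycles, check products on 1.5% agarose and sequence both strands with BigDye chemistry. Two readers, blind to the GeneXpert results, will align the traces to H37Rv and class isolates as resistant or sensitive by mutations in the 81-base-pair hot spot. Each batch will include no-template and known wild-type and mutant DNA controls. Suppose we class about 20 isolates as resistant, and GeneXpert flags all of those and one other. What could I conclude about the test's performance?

Let's put the counts on the board. Of 107 isolates, 20 are mutant and GeneXpert flags all 20, giving 100% with an exact 95% interval of about 83–100%. It clears 86 of the other 87, giving 98.9%, with an interval of about 94–100%.

What can our reference see? We classify by the same 81 bases that GeneXpert probes, so resistance elsewhere, such as rpoB I491F or V170F, is scored as a correct sensitive call. Roughly 5% of rifampicin resistance lies outside the hot spot, with considerable regional variation. Beside 20 detected isolates, we would expect about one missed by both methods, making sensitivity nearer 95%. That gap is smaller than our sampling uncertainty, but it limits the claim, because we would still get 20 out of 20 if a local clone made such misses common.

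Could the extra call be a reference error? Sanger sequencing needs a mutant share of roughly 20%, and culture can shift the mixture from that in the specimen. However, the classic cartridge generally needs a larger mutant share than Sanger does, so a hidden minority is a weak explanation unless culture changed it substantially. A false call from delayed probe binding at low bacterial load is at least as plausible. We should inspect the probe data and traces, while keeping the result discordant in our table.

We can conclude that GeneXpert agrees closely with sequencing for hot-spot mutations in culture-positive specimens, with 106 of 107 concordant and the intervals above. We cannot report this as 100% sensitivity for rifampicin resistance, and 20 mutants are too few to compare pulmonary with extra-pulmonary performance. For the broader claim, we need phenotypic susceptibility testing, ideally with full rpoB sequencing, on all isolates, including those that both methods called sensitive.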